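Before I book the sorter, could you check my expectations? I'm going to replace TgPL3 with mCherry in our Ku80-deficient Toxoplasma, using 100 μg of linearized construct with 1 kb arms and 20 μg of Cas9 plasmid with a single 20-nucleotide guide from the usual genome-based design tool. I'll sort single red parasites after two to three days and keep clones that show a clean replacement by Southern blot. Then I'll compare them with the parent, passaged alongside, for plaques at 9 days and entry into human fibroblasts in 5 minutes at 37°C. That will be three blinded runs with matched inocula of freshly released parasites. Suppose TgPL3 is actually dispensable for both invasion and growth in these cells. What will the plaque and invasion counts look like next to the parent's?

The expectation depends on whether making the knockout would impair the parasites independently of losing TgPL3. One candidate is Cas9 cutting elsewhere. That concern comes largely from mammalian cells, where a large genome offers many near matches and end joining turns stray cuts into heritable insertions and deletions.

Both conditions are much weaker here. The Toxoplasma genome is about 65 Mb, roughly a fiftieth the size of the human genome, and the guide has been screened against it. Without Ku80, conventional end joining is disabled, so a stray break will usually be repaired faithfully or kill the parasite. To mislead, a rare surviving mutation would have to occur in a correctly targeted clone and also affect invasion or growth. That is unlikely, particularly across independent clones. The Southern blot cannot exclude distant mutations, but it does verify the intended replacement.

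Another candidate is a cost of transfection, sorting or mCherry expression. The first two are transient stresses, separated from the assays by many generations of clonal expansion, and mCherry is generally well tolerated. Passaging the parent alongside and using matched, freshly released inocula deals with the main remaining differences in parasite condition.

If TgPL3 is dispensable, the knockout clones should give essentially the same number and size of plaques at 9 days and the same invasion counts at 5 minutes as the parent. Knockout-to-parent ratios should scatter around one, with no consistent deficit across the three runs. The sorter can be booked on that expectation.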